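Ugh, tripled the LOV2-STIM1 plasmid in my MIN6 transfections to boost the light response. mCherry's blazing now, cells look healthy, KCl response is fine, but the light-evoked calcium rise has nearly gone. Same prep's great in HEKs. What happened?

My best bet is that you've overshot the useful expression range. The construct relies on endogenous Orai, and in a β-cell line more of it can give a smaller response, even when it works well in HEKs. KCl uses voltage-gated channels, so it would still work. The mechanism is uncertain, but I'd consider these causes:

1. Orai is limiting, and excess construct may interfere with the few channels available. Use less DNA, or co-express Orai1 (for mammalian STIM1), ideally on the same transcript. That should make responses much less dependent on expression, so check that bright cells recover.
2. LOV2 caging is leaky, so dark activity may have already opened the channels or driven their feedback inactivation. Look for raised resting calcium that falls with a CRAC blocker such as 10 µM GSK-7975A, although a normal baseline won't exclude adaptation. Less DNA or a weaker promoter is the fix.
3. Stray or imaging light is now enough to activate the cells before your stimulus. With a green indicator, look for a rise in the first few frames. Handle them under red light and rest them in darkness for ten minutes after focusing.

The quickest check is to plot response against mCherry brightness in your existing recordings, including barely positive cells and nonresponders. If dimmer cells do better, transfect 0.3, 1 and 3 times your original dose, with and without Orai1, keeping total DNA constant with empty vector. Image in low glucose with 100 to 250 µM diazoxide to quiet spontaneous oscillations. If the best combination is still too weak, a channelrhodopsin would exploit that healthy voltage-gated response.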